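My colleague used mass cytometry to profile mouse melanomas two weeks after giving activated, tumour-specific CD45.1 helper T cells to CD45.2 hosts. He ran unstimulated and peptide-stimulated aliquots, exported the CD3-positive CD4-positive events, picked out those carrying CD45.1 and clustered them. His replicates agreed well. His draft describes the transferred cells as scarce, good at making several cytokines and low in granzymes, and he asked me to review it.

The draft may be wrong on all three points, because the export removed any donors lacking CD4. Such cells can become plentiful in tumour tissue within a week, and they tend to have more granzyme, stronger killing activity and less cytokine co-production. Losing them would produce just this picture in every replicate. Clustering cannot recover events it never received.

I advised him to return to the full files, gate live single cells and select CD45.1, using tumours from uninjected hosts to set the threshold. He should then divide donors by CD4 and report each subset alongside the whole. The negative fraction, f, should come from unstimulated aliquots, as stimulation can depress CD4. His earlier count divided by (1 − f) gives the total.

He should also verify that the recovered cells express TCRβ and lack CD8 and non-T-lineage markers. Any claim about killing needs a direct assay on fresh, sorted cells. Support for this effect is limited to one transgenic specificity, so his own f will determine how much needs rewriting.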